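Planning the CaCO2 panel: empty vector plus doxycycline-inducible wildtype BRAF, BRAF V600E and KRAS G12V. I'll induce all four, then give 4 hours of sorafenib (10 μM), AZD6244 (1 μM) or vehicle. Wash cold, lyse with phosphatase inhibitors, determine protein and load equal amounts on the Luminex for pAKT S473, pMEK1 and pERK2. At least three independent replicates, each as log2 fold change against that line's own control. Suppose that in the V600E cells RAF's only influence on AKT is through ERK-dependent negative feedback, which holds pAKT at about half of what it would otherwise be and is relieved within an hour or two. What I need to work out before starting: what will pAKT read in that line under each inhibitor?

Let's draw V600E driving MEK, then ERK, with ERK holding pAKT at 0.5 of its unrestrained level. Removing that brake takes us from 0.5 to 1, a doubling. ERK loses its phosphate within minutes of an upstream block, and the feedback lifts in one to two hours, so at four hours we should be near the plateau.

Do we have enough drug? AZD6244 inhibits cellular ERK phosphorylation at roughly tens of nanomolar, so 1 μM is ample. Sorafenib has less margin. If we use 10% serum, protein binding leaves roughly a few hundred nanomolar free, against a biochemical IC50 of roughly 40 nM for V600E, with ATP competition weakening it in cells. We still expect substantial inhibition, and paradoxical activation is mainly a concern for the wildtype and KRAS lines. If the brake scales linearly with ERK, 80% inhibition gives us 0.9/0.5, or 1.8-fold, and even 50% gives 1.5-fold. Incomplete inhibition trims the rise without reversing it.

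Could sorafenib's other targets move AKT? To cancel a doubling, they would have to halve the drive to AKT. Its best-known additional targets, VEGFR, PDGFR, KIT and FLT3, are unlikely to supply that much in these epithelial cells, where EGFR-family and IGF receptors are more plausible drivers. Some off-target contribution at 10 μM is possible, but we have no specific reason to expect it to dominate, and AZD6244 gives us the comparison at similar pERK2 suppression.

So, on your assumption, pAKT S473 should rise about twofold under both inhibitors, a log2 fold change near +1 against induced, vehicle-treated V600E cells. Sorafenib may land a little lower, roughly +0.6 to +1, if it leaves more ERK active. We should see pERK2 fall with both drugs and pMEK1 fall with sorafenib, while pMEK1 need not fall with AZD6244.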